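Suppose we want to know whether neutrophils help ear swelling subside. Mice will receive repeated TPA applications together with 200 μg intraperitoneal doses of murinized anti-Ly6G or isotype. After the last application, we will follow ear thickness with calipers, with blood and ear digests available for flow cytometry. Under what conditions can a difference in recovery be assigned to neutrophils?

Begin with what the treatment does. During TPA inflammation, it takes neutrophils to nearly zero and lifts the number of circulating monocytes. The groups thus differ in two populations, and measuring one cannot validate the comparison.

Next, let an ear contain N neutrophils, M monocytes and R other leukocytes. The monocyte fraction is M/(N + M + R). Removing N increases this fraction even when M is constant. If neutrophils were half the total, it doubles. We therefore need M itself, which beads added to the digest provide:

M = monocyte events × beads added / bead events.

Calculate N likewise, gating without Ly6G. Compare both with inflamed isotype controls in endpoint ears and in blood drawn 24 hours after each dose.

If M rises in either place, we need a condition that lowers N while leaving M alone. Rat 1A8 at the same dose does this in TPA inflammation, as far as can be detected, though more neutrophils survive. Run it with its own isotype and verify both requirements.

It follows that we credit altered recovery to neutrophils when the two regimens agree, and otherwise turn to an independent depletion method.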